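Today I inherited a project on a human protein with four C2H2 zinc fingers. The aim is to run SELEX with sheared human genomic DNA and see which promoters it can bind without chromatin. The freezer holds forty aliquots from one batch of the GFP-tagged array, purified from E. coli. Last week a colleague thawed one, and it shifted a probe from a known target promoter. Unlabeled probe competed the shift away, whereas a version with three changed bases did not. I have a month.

Most people would simply thaw the existing protein and begin, and I think that is right here.

I would hesitate if all I had were a green tube and a tidy blot. Those say little about whether a zinc-finger array will yield a motif, and bacterial preparations of untested arrays often disappoint, which is why wheat germ extract is the better starting point for them. But this very batch already distinguishes its target from a slightly altered sequence. That is the activity I would be switching systems to obtain. Source mainly governs whether a preparation works, and active preparations generally agree on sequence preference, so recloning would spend my month for little gain.

I will go ahead as follows.

1. I will add adapters to the sheared DNA and save some unselected library as background.
2. I will coat protein G magnetic beads with anti-GFP, using 1 µL of slurry per selection, then block beads and plates in BSA for 15 minutes and wash them.
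3. For each cycle, I will thaw a fresh aliquot, let the beads capture it for an hour at room temperature, and rinse off the excess.
4. I will allow an hour for DNA binding in a mild pH 7 buffer with added zinc and roughly 140 mM KCl, and then wash many times.
5. I will amplify the retained fragments, give them one further cycle with new primers and nucleotides, and remove single strands with mung bean nuclease before the next round.
6. I will carry duplicates and a bead-only control through all rounds, sequence them, and call peaks against the background.

The enriched motif should match a site in the gel-shift probe that overlaps the three changed bases. If it does, and the duplicates agree, I will report the promoters and test a few new ones by gel shift.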